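Dear colleague,

When does "none added" mean "none present"? Less often than we assume. A truncated helicase, an enzyme that separates DNA strands, can run briskly without being given ATP, probably because nucleotide stays bound during purification. Comparing tubes with and without ATP then suggests that fuel is unnecessary. Any comparison will undervalue a factor if its zero point already includes some.

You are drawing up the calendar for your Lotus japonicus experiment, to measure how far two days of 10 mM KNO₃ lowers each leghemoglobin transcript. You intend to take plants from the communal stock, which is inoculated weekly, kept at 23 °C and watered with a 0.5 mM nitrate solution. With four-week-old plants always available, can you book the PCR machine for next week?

Those plants would reach you as the helicase reaches the assay, with a supply of the test substance from their preparation. I would expect their transcripts to start low, and your repression to look too modest. Nitrate at 0.5 mM lets nodules form, but just two days of it cuts these transcripts by about one-third to three-fifths, enough to understate repression roughly 1.5- to 2.5-fold. Whether lifelong exposure does the same needs testing.

The biochemist can dialyse for longer, but I don't know how soon rinsed nodules would recover, and you cannot simply wait, because Lb2 keeps falling as they age.

So please move the booking back a month. Inoculate your own seedlings and grow them on nitrogen-free solution. On day 26, start groups on 0.5 mM KNO₃, 10 mM KNO₃ and 10 mM KCl, leaving the controls as they are. If you want to know about the communal regime, grow a further group on it throughout. Harvest everything on day 28, and use the untreated nitrate-free plants as your baseline.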